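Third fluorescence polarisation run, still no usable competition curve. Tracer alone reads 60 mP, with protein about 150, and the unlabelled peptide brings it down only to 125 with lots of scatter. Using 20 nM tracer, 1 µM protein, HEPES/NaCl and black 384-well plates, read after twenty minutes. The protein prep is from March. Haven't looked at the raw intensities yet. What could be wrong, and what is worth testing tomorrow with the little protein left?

My best bet is too much protein. If 1 µM is well above the tracer's Kd, spare protein soaks up the competitor before much tracer is displaced. Next come aggregation or sticking, which would explain the scatter, and a deteriorated prep that binds nonspecifically.

Look at the raw intensities first, since that costs no protein. Tracer wells should be at least tenfold above buffer, with fairly constant total intensity. Low counts suggest tracer loss or poor gain settings, while changes with competitor suggest quenching, fluorescence or precipitation.

Tomorrow, add 0.01% Tween-20, use a nonbinding plate, and spin the protein hard before remeasuring its concentration. Titrate it twofold down from 1 µM against 20 nM tracer, with eight points in duplicate at 20 µL, which takes about 80 pmol plus pipetting excess. Spin the plate to remove bubbles and read at 20, 60 and 120 minutes to check equilibration.

Choose the concentration giving 50 to 80% of maximal binding, then test competitor at 1, 10 and 100 µM, with matched solvent and protein-free controls. A return towards 60 mP means you can run the full curve.

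If binding never plateaus, suspect weak affinity or inactive protein and try a fresh prep. If it saturates but won't compete, make fresh competitor and test free dye with protein, as the fluorophore itself may be binding.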